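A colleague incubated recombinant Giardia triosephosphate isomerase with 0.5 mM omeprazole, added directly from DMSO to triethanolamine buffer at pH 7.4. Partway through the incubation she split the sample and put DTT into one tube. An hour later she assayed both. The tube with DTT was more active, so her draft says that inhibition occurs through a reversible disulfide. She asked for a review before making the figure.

The omeprazole was never acidified. Disulfide formation is expected after acid activation, whereas neutral treatment of this enzyme can leave adducts that DTT does not remove. DTT still quenches the remaining drug, so one tube stops declining while the other continues. That would produce her difference without reactivating a single molecule.

The missing measurement is activity at the time of the split. She should repeat the incubation, adding 5 mM DTT at about 75%, 50% and 20% remaining activity, and assay immediately before and repeatedly after each addition. Flat traces mean arrest, and only rising traces support her claim.

She should also compare free thiols before and after 15 minutes with DTT, using Ellman's reagent in SDS on centrifuged, desalted samples of remeasured concentration. If neither measurement recovers, the draft should say "DTT-resistant modification."

A carbon-sulfur bond at benzimidazole C2 is the probable explanation, but it remains unproven. Before proposing it, she should try reduction under denaturing conditions and look for surviving adducts by tandem mass spectrometry.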